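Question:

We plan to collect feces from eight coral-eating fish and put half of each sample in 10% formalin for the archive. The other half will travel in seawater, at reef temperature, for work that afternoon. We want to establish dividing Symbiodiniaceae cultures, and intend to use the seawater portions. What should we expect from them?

Best answer:

Carrying a second, unprocessed set sometimes signals an unnecessary workaround, because what an assay detects can survive a lethal treatment. Indeed, symbionts fixed alive in formalin reportedly still exclude trypan blue, so fixed feces can reveal which cells were living.

That shortcut works only when a leftover trace of life is enough. You need cells that divide, and formalin ends division whatever colour they remain. Your fresh portions are necessary.

Follow your plan: break up the unfixed material, inoculate algal medium that afternoon, and incubate in the light. Expect some samples to fail. Success may vary widely with the fish and its diet, so culture all eight.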